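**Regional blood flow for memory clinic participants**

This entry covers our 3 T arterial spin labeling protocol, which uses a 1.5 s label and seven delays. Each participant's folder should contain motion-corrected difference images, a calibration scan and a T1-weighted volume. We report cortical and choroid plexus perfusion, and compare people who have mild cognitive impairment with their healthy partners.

A quick correction for gray matter (GM) and white matter (WM) alone will overstate cortical signal by about 10% and plexus signal by about 30%. Label also collects in cerebrospinal fluid (CSF) and gets mistaken for tissue signal, so atrophy can bias the comparison. Step 3 matters most.

1. Register GM, WM and CSF fractions to the perfusion images, because the regression needs each voxel's composition. Verify that the plexus is classed as GM, so that its signal reaches the right coefficient.

2. Reduce arterial signal, which would otherwise resemble perfusion. Fit the Buxton model plus 2·α·M0b·aBV·exp(−ATT/T1b) voxelwise, then subtract this added term. It applies for one label duration starting at arrival time ATT. The symbols α, M0b, aBV and T1b denote labeling efficiency, blood equilibrium magnetization, arterial blood volume and blood T1.

3. Include CSF in the regression, so that its signal has somewhere to go. Using fractions p, find the least-squares compartment signals m in each 5×5 in-plane window:

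   ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

   Keep all three columns at every delay. Disregard mCSF in windows with little fluid, where it is poorly determined.

4. Fit the kinetic model to the mGM series to obtain flow. For the plexus, use a region that includes the bordering CSF, since the two share voxels. Retain CSF even if the plexus gets its own column.

5. Run a second regression without CSF, because the evidence for better accuracy comes only from simplified simulations. Exclude voxels over 30% WM, and plot the relative change against delay and GM fraction in 10% bins. Expect CSF modeling to lower values around sulci and ventricles, with little change above 90% GM.

6. Never release mCSF as an exchange measurement. Arteries in the fluid spaces contaminate it despite subtraction or masking, often producing an early, short-lived peak. Blood–CSF exchange needs a separate acquisition with echo times near 1.3–1.8 s.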